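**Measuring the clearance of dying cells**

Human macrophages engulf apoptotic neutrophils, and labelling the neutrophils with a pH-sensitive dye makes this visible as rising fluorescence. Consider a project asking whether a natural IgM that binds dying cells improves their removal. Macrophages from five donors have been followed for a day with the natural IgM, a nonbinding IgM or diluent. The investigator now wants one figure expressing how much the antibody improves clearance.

The figure that expresses improvement is the ratio to diluent. Dividing by the nonbinding IgM is customary, but it assumes that this reagent leaves the macrophages undisturbed. Should it halve engulfment, a useless antibody would appear to double clearance.

Subtract background and form three ratios for each donor: natural IgM over diluent, nonbinding IgM over diluent, and natural over nonbinding IgM. Calculate confidence intervals across donors on the logarithmic scale, convert back, and present all three. Clearance has demonstrably improved only if the first interval is wholly above 1. The improvement can be called specific if the third is also above 1. The second reveals whether the control has an effect of its own.

Suppression by control IgM is known from microglia taking up myelin. That evidence is limited to one laboratory and one product, and it did not extend to unrelated membranes, so it may not apply to neutrophil cargo. Let the diluent wells settle the matter, and try another nonbinding IgM if the two controls disagree.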